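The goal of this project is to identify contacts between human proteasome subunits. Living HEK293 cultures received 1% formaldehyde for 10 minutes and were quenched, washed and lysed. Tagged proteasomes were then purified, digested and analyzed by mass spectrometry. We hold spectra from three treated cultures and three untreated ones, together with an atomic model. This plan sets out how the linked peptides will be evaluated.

We first considered whether the treatment calls for any departure from standard analysis. Formaldehyde at 1% can aggregate proteins and disrupt assemblies within minutes when it is added to purified material in solution. In this project the reaction took place inside intact cells, where crowding probably restrains the proteins, and purification began only after quenching and washing. Dose limits for isolated proteins therefore do not apply, and we will analyze the existing data as usual.

1. We will search the spectra with settings appropriate to formaldehyde cross-links, using decoys to hold the false discovery rate at 1%.
2. We will search the untreated samples identically and exclude candidates that also appear there, since these are probably misassignments.
3. We will retain links identified in at least two treated cultures.
4. We will map those links onto the model, taking a Cα separation of up to about 30 Å as compatible.
5. We will list longer links separately, as they may reflect flexibility, alternative states or identification errors.

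No repeat at a lower dose or with another reagent is planned.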